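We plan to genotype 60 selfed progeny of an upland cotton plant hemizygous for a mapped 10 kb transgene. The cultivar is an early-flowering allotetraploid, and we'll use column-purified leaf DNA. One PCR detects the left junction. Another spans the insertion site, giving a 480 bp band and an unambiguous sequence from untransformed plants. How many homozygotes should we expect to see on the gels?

Your scoring assumes that anything of the right length is the right molecule, although the sample holds near copies of it. One measurement cannot separate things that happen to agree in that measurement. People studying guanine-rich DNA meet this when a single folded strand migrates beside multistranded forms and is mistaken for one.

In cotton, the near copy would be the homeolog in the other subgenome. Your clean read comes from DNA in which a perfect template is available to outcompete it. Homozygotes offer no amplifiable target, so the primers may settle for the homeolog and still give about 480 bp. Normal segregation should produce roughly 15 homozygotes, but you could see none, all having been scored hemizygous. This can happen in polyploids, though I can't say whether your pair will do it.

To find out, sequence the flanking product from the two-band plants themselves and align it against both subgenomes. Consistent homeolog bases identify a probable homozygote. In that case, move the primers' 3' ends onto distinguishing bases, confirm that those plants lose the band while hemizygotes retain it, and keep one as a negative control. If every product matches the target and the family still lacks homozygotes, suspect the insertion and switch to another event.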